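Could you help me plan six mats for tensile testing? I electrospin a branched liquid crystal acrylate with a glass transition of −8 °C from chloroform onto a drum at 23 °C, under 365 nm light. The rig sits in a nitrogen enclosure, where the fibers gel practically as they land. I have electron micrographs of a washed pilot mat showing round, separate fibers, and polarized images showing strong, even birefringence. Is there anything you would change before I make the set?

Keep your present settings, including the unheated drum.

Collector temperature deserves attention when soft oligomers cure slowly in air. Oxygen delays gelation, leaving the fibers time to merge and relax, and warming the drum to about 50 °C can then help, apparently by speeding the cure. Your fibers already gel promptly under nitrogen, and the washed pilot shows that both shape and alignment are being fixed. There is no delay for heating to remedy.

Make the set in the usual way. Purge to the same oxygen level before each run, and check the UV intensity at the drum. Hold the concentration, feed rate, voltage, gap, drum speed and collection time constant. Wash all six mats in dichloromethane and dry them identically. Inspect an offcut from each by electron and polarized microscopy to confirm that it matches the pilot.

Cut the tensile strips along the winding direction, record their dimensions and masses, and test them at one temperature and strain rate. Treat each mat as an independent replicate when reporting the spread.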